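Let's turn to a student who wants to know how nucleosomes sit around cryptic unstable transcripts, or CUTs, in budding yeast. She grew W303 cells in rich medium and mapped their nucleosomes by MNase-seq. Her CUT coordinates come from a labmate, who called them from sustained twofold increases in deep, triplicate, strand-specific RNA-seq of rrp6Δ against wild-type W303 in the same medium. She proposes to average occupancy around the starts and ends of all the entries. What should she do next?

She should go ahead and average the whole list, using unscaled 500 bp windows around each end, with coding genes and stable noncoding transcripts alongside. A borrowed catalogue causes trouble when some entries lack the property that defines the class, as can happen with older arrays or different growth conditions. Those entries can lend the average a feature that real members lack, so you would retest them and plot them apart. But look at where her coordinates came from. Every entry already showed stabilisation in sensitive, replicated data from her own strain and medium. Testing again would only repeat that work.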